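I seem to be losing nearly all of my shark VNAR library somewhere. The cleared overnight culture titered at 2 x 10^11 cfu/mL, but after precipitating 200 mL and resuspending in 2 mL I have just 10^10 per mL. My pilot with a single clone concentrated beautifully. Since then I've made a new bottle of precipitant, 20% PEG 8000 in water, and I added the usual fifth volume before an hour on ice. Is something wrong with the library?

Your library is probably fine, but the new precipitant is missing its salt. It should be 20% PEG 8000 with 2.5 M NaCl, because phage precipitate poorly at that PEG concentration without it. You recovered 2 x 10^10 of 4 x 10^13 cfu, so the rest most likely stayed in the supernatant.

1. If you kept that supernatant, titer it to confirm, and dissolve about 7 g of NaCl in the 240 mL to add 0.5 M. The PEG is already there.
2. Leave it on ice for at least an hour, then spin at 10,000 x g for 20 to 30 minutes at 4°C.
3. Resuspend in 2 mL of PBS, rinsing the bottle wall, where phage often smear. Expect around 10^13 cfu/mL.
4. Remake the precipitant with 200 g of PEG 8000 and 146 g of NaCl per liter of final volume.

If the supernatant is gone, repeat the rescue from your bacterial library stock, starting with at least ten times as many cells as you have independent clones. I wouldn't select with or reamplify the current prep, since 0.05% recovery may have cost you rare VNARs. Test the new bottle on 1 mL of cleared culture first, and keep the supernatants until the titers are back.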